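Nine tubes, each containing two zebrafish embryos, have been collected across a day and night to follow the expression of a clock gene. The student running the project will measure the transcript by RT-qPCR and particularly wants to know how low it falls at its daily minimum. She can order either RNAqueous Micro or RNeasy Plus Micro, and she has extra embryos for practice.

1. Why not simply trust the kit with DNase? RNAqueous Micro can leave genomic DNA, sometimes even after a second digest, which inflates the apparent minimum.

2. Which kit should she order? She should choose RNeasy Plus Micro, whose column alone usually leaves only traces at this input. Evidence is limited, so she should check practice extractions.

3. How does she check? She runs qPCR on 2 ng of RNA without reverse transcription, targeting a gene and a more sensitive multicopy repeat. A weak repeat signal alone indicates traces. If both amplify, she digests and retests.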